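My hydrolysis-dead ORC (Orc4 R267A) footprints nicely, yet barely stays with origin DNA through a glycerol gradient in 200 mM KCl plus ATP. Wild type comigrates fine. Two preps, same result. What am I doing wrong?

Probably nothing. Besides blocking hydrolysis, R267A can lose ATP-stimulated origin binding at higher salt while still footprinting normally in mild buffer. With two preps agreeing and wild type surviving, that is my best bet. A footprint reports occupancy while ORC can keep rebinding, whereas a gradient demands that it hold on for hours as free protein separates away. For origin-bound ORC with hydrolysis suppressed, use wild type with ATPγS throughout. It binds about as well as with ATP, but check that it survives the spin and that turnover stays low, since ATPγS is slowly hydrolysed.

If you need the mutant itself, I would consider three explanations, in this order:

- The mutant binds too weakly in 200 mM KCl. Try 50 to 100 mM KCl or potassium glutamate, with 1 mM ATP and 5 to 10 mM magnesium throughout, and the shortest spin that resolves the complex.
- A saturating footprint is hiding lower affinity or a smaller active fraction. Titrate both proteins in twofold steps from about 1 to 100 nM, with and without ATP and at both salt levels, then load the gradients at matched occupancy.
- The mutant ORC falls apart or aggregates during the run. Blot the fractions and pellet for Orc1 and Orc4, including a run without DNA. Separated subunits call for gentler salt, while pelleted protein calls for lower concentration and about 0.02% NP-40.

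The quickest test of stability is a chase. Bind each protein to labelled origin DNA in footprinting buffer, then add a hundredfold excess of unlabelled origin, either at the original salt or at 200 mM KCl. Sample over an hour by footprint or gel shift, and include a tube with competitor added first to show that the trap works. Faster loss of the mutant explains your gradient. Include wild type with ATPγS as well, because if that holds on, the mutant's failure cannot be blamed on lost hydrolysis.

If you just need to isolate the complex, use a quick pull-down on biotinylated origin DNA, or mild glutaraldehyde crosslinking before the gradient. Crosslinked samples cannot tell you about stability, though, so keep the native result, which may be worth reporting.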